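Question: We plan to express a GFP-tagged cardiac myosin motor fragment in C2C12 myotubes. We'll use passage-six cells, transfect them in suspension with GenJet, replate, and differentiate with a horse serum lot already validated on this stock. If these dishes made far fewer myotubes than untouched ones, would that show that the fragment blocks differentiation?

Best answer: Most people would suspect the serum, but your lot is validated.

Look instead at what only the transfected cells endure, namely being lifted and loaded just before a demanding change of state. One stress can leave cells unfit for the next challenge. T cells from the membrane around the mouse brain reportedly survive stimulation worse if the tissue is digested first, possibly for that reason. Your suspension step resembles the digestion, and fusion is the challenge, so you could convict a harmless protein.

GenJet suspension transfection itself impairs C2C12 differentiation, although stress is only the likely explanation. Transfect attached myoblasts at about 95% confluence instead. Per 35 mm dish, cover them with 200 µL serum-free DMEM and add 200 µL of complexes containing 2 µg DNA and 8 µL GenJet. After 20 minutes at 37°C, add 2 mL growth medium. Differentiate 3.5 hours later, alongside an identically transfected GFP-only control.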